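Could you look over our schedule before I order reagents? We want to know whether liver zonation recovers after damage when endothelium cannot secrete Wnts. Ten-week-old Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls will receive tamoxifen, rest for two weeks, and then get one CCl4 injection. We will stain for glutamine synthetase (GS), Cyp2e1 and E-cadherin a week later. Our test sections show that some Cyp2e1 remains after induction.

The two weeks between tamoxifen and CCl4 could cost you the injury. By then, endothelial Wls loss can leave mice without visible damage from a single dose, despite the Cyp2e1 you see. Your final stains could resemble failed recovery in a liver that was never hurt. The same mice will work with this plan.

1. Inject CCl4 on day 0, while zonation is normal, and then give tamoxifen daily for three days to both genotypes.
2. Add tamoxifen-treated groups without CCl4 to show what deletion does by itself.
3. Require comparable ALT/AST elevations on day 2. Support these with histology and perivenous F4/80 on days 3–5, since zonation markers cannot establish damage.
4. Stain on about days 5, 7 and 15. Controls should be nearly restored by day 7. Expect mutants to retain scant GS, narrow Cyp2e1 and perivenous E-cadherin on day 15. Early E-cadherin spread also occurs in normal repair.

Protection has been examined in few animals. If you keep a pre-deleted arm, pilot it with a bleed before day 2.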